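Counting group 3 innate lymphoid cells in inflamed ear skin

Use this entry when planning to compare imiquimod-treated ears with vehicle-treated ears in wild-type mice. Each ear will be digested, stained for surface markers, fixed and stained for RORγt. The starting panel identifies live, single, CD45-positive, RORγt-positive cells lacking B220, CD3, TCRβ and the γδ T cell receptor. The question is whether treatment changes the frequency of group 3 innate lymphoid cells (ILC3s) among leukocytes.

1. Add CD5 to the surface stain. In the colon, lung and spleen of unchallenged Rorc fate-mapping mice, CD5-positive T cells pass CD3 and TCRβ exclusion and inflate ILC counts roughly twofold to fivefold. RORγt-stained skin may suffer a similar leak, and the extra antibody costs little.

2. Keep CD5 in a channel of its own, because pooling it with other exclusion markers hides how much it removes.

3. Apply the starting gate, then display CD5. Position the cutoff using a fluorescence-minus-one control to show background and CD5-positive T cells from the same ear to show true signal.

4. Record the CD5-positive fraction, f, for every ear. A difference in f between groups can mimic or conceal a change in ILC3 frequency.

5. Multiply each apparent frequency by (1 − f). This treats positive events as contaminants and the remainder as ILC3s.

6. Accept the starting gate if CD5-positive events are negligible in both groups. Otherwise, base the treatment comparison on the CD5-negative cells.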